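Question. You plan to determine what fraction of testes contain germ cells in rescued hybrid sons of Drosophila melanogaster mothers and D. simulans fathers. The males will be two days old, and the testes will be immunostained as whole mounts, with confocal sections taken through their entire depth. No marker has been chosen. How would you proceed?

Model answer. Overlooking cells above or below the focal plane is no concern, since the whole depth is imaged.

What matters is that the target can come in two versions. A test built around one version may return a negative for its relative. For example, the standard DNA markers for livestock-associated Staphylococcus aureus CC398 recognise the Western farm lineage, so a separate Chinese farm lineage is labelled human.

Here the versions are the two species' forms of the germ cell protein Vasa, and missing either could make populated testes seem barren. The usual DSHB rat monoclonal binds melanogaster Vasa but not simulans Vasa. In hybrid ovaries, only the simulans protein is detectable from the germarium through stage 3, so occupied germaria can look empty. Whether testes behave similarly is unknown.

I would therefore choose a polyclonal anti-Vasa, confirm that it stains germ cells in both parental species, and score with that. Co-staining some hybrid testes with the monoclonal should show whether it misses cells there. I would confirm negatives by the absence of round spectrosomes and branched fusomes after alpha-spectrin staining.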